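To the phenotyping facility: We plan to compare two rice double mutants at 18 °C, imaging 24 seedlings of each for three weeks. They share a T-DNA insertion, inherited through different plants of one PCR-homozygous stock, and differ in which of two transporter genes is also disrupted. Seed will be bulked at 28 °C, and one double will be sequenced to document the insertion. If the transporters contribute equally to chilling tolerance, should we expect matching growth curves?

Reply: Your two lines reach back to the stock through different individuals, yet only one will be examined in detail. A stock that is uniform for a marker can be mixed for things the marker doesn't report, and each founder passes on only what it happens to carry.

Here the marker is the insertion PCR, which says nothing about the surrounding chromosome. Expect matching curves only if the lines are otherwise equivalent. Should one carry extra copies of nearby genes that slow growth in the cold, its missing transporter would look the more important, and bulking in the warm might give no warning.

In Arabidopsis, lines inheriting one insertion from a homozygous stock can differ by a large adjacent duplication, probably because the stock was mixed, while looking alike in routine growth. That rests on one locus and is only a suspicion for rice, but a clean sequence from one double cannot certify the other.

Before booking the imager, obtain long reads from both, using the seed generation you will send us. Assemble the locus separately, and plot depth for several hundred kilobases on each side, divided by the genome-wide median. Expect about 1 without a duplication, 1.5 for a heterozygous one and 2 for a homozygous one.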